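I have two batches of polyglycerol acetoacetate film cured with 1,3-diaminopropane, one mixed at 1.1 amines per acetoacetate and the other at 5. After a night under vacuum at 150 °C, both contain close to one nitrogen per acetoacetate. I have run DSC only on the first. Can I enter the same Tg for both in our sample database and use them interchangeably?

No. Measure the second batch, and expect a lower Tg. Excess feed leaves diamines anchored at one end, and this one can apparently curl back onto its enamine to give a six-membered aminal. The ring keeps its nitrogen through stripping but bridges no chains, so matching analyses can hide different networks. Longer diamines reach a Tg plateau, whereas yours should peak near stoichiometry.

Because that mechanism is inferred, also swell both films in the same solvent, where greater uptake indicates fewer crosslinks. Keep the batches separate, and mix future ones near 1.0–1.2.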